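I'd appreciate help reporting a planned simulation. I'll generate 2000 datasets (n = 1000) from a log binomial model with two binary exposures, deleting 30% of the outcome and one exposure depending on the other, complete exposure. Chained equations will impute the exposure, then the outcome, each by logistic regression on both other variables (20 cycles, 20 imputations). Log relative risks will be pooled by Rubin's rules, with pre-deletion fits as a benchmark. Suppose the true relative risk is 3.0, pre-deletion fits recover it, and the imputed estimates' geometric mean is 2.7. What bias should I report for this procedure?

Consider what happens to one simulated subject. It receives two exposures and an outcome whose risk is multiplicative in them. It may then lose its outcome or one exposure, with a probability depending only on the exposure that remains observed. Its data are therefore missing at random, and deletion preserves the risk within each exposure combination.

Next, its gaps are repeatedly filled from logistic models. Here its state does change, because risks that are additive on the log scale generally require an interaction on the logit scale. Main-effects imputation omits that term, so the subject receives values from a slightly different distribution before being analysed under the log binomial model. With a relative risk of 3 and a reasonably common outcome, this mismatch can plausibly produce the stated attenuation. However, those imputation models are part of the procedure under evaluation, so their error belongs in its bias.

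Could the shortfall instead be simulation noise or ordinary small-sample bias? It is about 0.105 on the log scale. If estimates have a standard deviation of roughly 0.2, the Monte Carlo standard error across 2000 datasets is about 0.004, which is far too small. The pre-deletion fits recover 3.0, which also clears the generator and analysis model. Finally, the geometric mean is the appropriate summary, since it corresponds to averaging the pooled log estimates.

The bias to report is ln(2.7) − ln(3.0) = −0.105 on the log relative risk scale, with its Monte Carlo standard error. This is −9.6% of the true log relative risk, or a relative risk underestimated by 10%. It should be attributed to chained equations with main-effects logistic imputation under this scenario, with model incompatibility as the likely cause, rather than to multiple imputation in general.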